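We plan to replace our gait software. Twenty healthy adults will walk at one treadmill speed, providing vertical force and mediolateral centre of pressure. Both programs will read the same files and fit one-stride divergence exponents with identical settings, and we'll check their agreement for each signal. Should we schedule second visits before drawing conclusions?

Best answer. Many would worry about speed differences, but your belt speed is fixed. The shared window also looks suspect, because one setting can handicap candidates with different timescales. Vertical divergence bends after about 0.5–0.75 stride and mediolateral after 1.5–2, so contrasting their one-stride slopes mixes different phases.

That problem needs different curves on the two sides of the comparison. Yours come from the same signal in the same file, so any plateau enters both calculations equally. Disagreement would point to the software.

Keep the one-stride fit and book one visit each, since day-to-day variation cannot separate two analyses of one recording. Subtract the old result from the new for every file and signal, and judge the differences against your chosen numerical tolerance.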